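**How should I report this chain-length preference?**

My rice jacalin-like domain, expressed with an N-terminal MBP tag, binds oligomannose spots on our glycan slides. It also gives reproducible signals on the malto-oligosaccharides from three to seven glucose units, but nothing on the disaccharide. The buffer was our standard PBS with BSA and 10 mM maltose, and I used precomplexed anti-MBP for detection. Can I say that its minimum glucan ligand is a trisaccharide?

**Best answer:** Adding 10 mM maltose is the usual way to block MBP, but even at 10,000 times its Kd it can leave the tag on tighter-binding maltodextrins. That alone could explain your cutoff.

Switch to maltotriose, which MBP binds about sixfold more tightly. Use 10 mM during binding and 1 mM in all washes. The supporting evidence is limited, so verify that equimolar MBP alone lights those spots without competitor and loses them with it. Maltotriose could also mask real glucan binding, so test that possibility with a different tag.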